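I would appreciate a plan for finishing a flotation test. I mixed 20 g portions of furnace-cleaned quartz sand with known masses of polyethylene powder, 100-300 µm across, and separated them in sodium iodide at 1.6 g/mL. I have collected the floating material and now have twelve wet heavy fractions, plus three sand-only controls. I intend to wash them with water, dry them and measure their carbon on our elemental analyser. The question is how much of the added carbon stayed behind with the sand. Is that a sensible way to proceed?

Yes, wash them as you intended. The situation that calls for leaving a heavy fraction unwashed is a carbon budget for natural soil. There, sodium from the dense liquid saturates the clay and organic matter, and rinsing away the salt lets some of that matter disperse or dissolve. Your mixture is clean quartz and polyethylene. It has no clay or humus, and its only carbon source is insoluble in water, so that loss cannot occur. Removing the iodide will also give you a sample that is easier to weigh.

1. Transfer each heavy fraction completely to a precombusted, preweighed glass-fibre filter with pores far smaller than the powder. Filter instead of decanting, because freed polyethylene floats and would be poured away.
2. Rinse the tube and funnel walls onto the filter. Continue with deionised water until the filtrate's conductivity is close to that of the water going in.
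3. Dry at about 50 °C to constant mass and record the weight of sand and filter together.
4. Homogenise the sand and filter together. Polyethylene resists ordinary grinding, so use a cryogenic mill if you have one, and analyse several subsamples to check that they agree.
5. Take the sand-only controls through the same steps, and measure the carbon content of the original powder.
6. Calculate retained carbon as measured concentration × combined dry mass, then subtract the mean mass of carbon in the controls.
7. Divide that by the carbon added and multiply by 100 to obtain the percentage left with the sand.

Finally, rinse, dry and weigh the floated powder, and convert its mass to carbon. Floated and retained carbon together should come close to what you added. If they fall short, look for powder clinging to the glassware or for uneven subsamples. If retained carbon is indistinguishable from the controls, report it as below your detection limit.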